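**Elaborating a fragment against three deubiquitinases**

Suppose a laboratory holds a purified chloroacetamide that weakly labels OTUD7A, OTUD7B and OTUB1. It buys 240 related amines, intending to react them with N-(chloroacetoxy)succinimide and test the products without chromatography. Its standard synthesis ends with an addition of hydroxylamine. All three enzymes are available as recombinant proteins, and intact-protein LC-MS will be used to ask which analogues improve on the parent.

The most consequential decision is whether each enzyme should meet hydroxylamine at all. Quenching prevents leftover ester from acylating protein, but the quencher travels into the assay and can eliminate the signal being measured. OTUD7B is susceptible although the closely related OTUD7A is tolerant, so homology is no guide.

The work therefore begins with a pilot. Each enzyme undergoes the complete incubation with DMSO, with hydroxylamine, and with quenched and unquenched mixtures lacking amine. Absolute signal, mass and adducts are compared. An enzyme whose signal is depressed by hydroxylamine is screened unquenched, provided that its unquenched blank remains predominantly unmodified. Extensive chloroacetylation, seen as increments of about 76 Da, calls instead for less ester or purified products. The mechanism of signal loss is unproven and no safe concentration is established, so a new buffer or construct needs its own pilot.

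For synthesis, 20 µL of 10 mM amine in DMSO is mixed with 20 µL of DMSO carrying two equivalents of ester and three of diisopropylethylamine. DMSO-only and reagent-only wells are prepared alongside. Conversion is checked by LC-MS at one hour. Separate portions for tolerant enzymes are quenched immediately before use, at the piloted concentration.

Products, nominally 5 mM, are diluted to 50 µM with 0.5–1 µM enzyme in 25 mM HEPES pH 7.5 and 50 mM NaCl, then analysed after 24 hours at 4 °C. Without quenching:

Maximum residual ester = fragment concentration × (ester equivalents − fractional conversion).

At 80% conversion this would be 60 µM. Reagent-only wells reveal how much background the ester causes.

A hit gives the expected single adduct more strongly than the purified parent at 50 µM. Compounds that label repeatedly are excluded. Rankings apply within one enzyme and quench condition and cannot demonstrate selectivity. Hits are finally retested pure and examined separately for selectivity, for instance by competitive profiling in lysate.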